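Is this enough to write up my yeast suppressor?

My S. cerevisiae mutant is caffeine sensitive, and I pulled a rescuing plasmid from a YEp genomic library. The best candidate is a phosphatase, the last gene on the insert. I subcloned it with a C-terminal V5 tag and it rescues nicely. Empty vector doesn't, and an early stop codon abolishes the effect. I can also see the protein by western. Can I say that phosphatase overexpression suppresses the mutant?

Confirming a hit with a tagged subclone is standard, but it can reproduce an artifact of the library. Your gene is last on the insert, so it may be cut short and finish with amino acids encoded by the vector. V5 puts extra amino acids there as well. If disturbing that end causes the rescue, every control you list would look just as it does now. Your early stop shows that the protein is needed, without showing which form works.

Here is what I would do.

First, get reads across both places where insert meets vector. Are the gene's own start and stop present? If the frame continues into the backbone, follow it to a stop and write down the missing and extra residues. Don't round "almost complete" up to wild type. If the gene is entirely inside, you can forget the fusion, though V5 remains to be controlled.

Next comes the experiment you most need. PCR the whole gene from a wild-type strain, with its promoter and 3′ UTR, and clone it tag-free into the same YEp vector. Spot it on the very same caffeine plates as your hit, the V5 version, and empty vector, as rescue can shift with the medium. If it keeps up with the hit, your overexpression claim is supported.

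If it doesn't, hang on to the phosphatase. Using one promoter and 3′ UTR throughout, remake exactly what the library encoded, plus a full-length version with some unrelated tail. When both rescue, you need a changed terminus but no special tail. When only the remake rescues, try the shortening and the addition one at a time. When the remake fails, go back to the other insert sequences and whatever regulatory regions were cut off.

Finally, put known phosphatase-dead substitutions into the original plasmid and a construct that really rescues. Losing growth without losing protein means activity is required too.

I can't give you odds or a mechanism, because the evidence on this is scant, and your intact gene may work fine. Publish whichever precise allele suppresses. Today you can claim that the V5 fusion is sufficient.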